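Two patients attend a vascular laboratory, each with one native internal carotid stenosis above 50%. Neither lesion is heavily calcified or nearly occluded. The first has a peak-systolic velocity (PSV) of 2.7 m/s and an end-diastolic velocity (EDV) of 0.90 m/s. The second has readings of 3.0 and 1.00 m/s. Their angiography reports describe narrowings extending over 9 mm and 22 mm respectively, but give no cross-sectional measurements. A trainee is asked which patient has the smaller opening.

Most people would start from velocity equals flow divided by area, assume similar flows, and choose the second patient. Viscous resistance seems to strengthen that choice, since a longer channel should slow the blood. In patients, however, longer stenoses tend to run faster at the same area. The mechanism is unproven, so the derivation must begin with an empirical relation.

Let A be minimal lumen area in mm². Let L be the length of the entire narrowing in millimetres, taken in diastole from the view showing it longest. The highest recorded velocities, in m/s, rise as A shrinks and as L grows, roughly following their ratio:

PSV = 0.31 × L/A + 2.02

EDV = 0.12 × L/A + 0.63

A velocity therefore tells us about L/A, and we need L to recover A. Subtracting each intercept and rearranging gives:

A = 0.31 × L/(PSV − 2.02)

A = 0.12 × L/(EDV − 0.63)

Both expressions give about 4 mm² for the first patient and 7 mm² for the second. The slower jet probably comes from the tighter lesion. Marked disagreement between the expressions would have called for remeasurement.

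The algebra also sets limits. Each denominator must be positive, which rules out at least a quarter of lesions, and small denominators magnify error. An answer exceeding the normal distal lumen must be rejected. Inverting a noisy relation can exaggerate differences, so these areas cannot settle treatment alone. Flag lesions below roughly 7 mm, where no length effect is apparent, and do not extend the equations to stents, other arteries or bilateral stenoses of 50% or more.

Not every laboratory finds this relation. Test it by refitting the coefficients and cutoff with angiographic lengths and areas from densitometry or intravascular ultrasound. On held-out patients, it should outperform velocity alone and leave errors unrelated to length.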